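Prion levels in infected brain slices from normal mice level off many weeks before neurons die. I've been reading that an endpoint adapted from faster slices, which overproduce prion protein, arrives before there is any damage for a drug to prevent. My note to myself is that a borrowed deadline makes "not yet" look like "never".

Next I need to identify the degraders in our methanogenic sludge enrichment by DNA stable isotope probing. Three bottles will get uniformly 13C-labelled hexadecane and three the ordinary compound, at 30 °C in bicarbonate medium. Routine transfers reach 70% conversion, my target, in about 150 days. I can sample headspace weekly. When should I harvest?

My only timetable comes from a different condition, and a slower culture could miss it while being perfectly capable. The routine transfers are my fast slices, and the labelled bottles may be my slow ones. At day 150 I could find little heavy DNA and dismiss real degraders.

Small kinetic isotope effects are no reassurance. Though reports are few and the cause unknown, fully labelled hexadecane can delay these cultures by a month or two. Nor can I simply wait indefinitely, because cross-feeding spreads the label.

I'll allow 300 days and harvest each treatment at 70% conversion, calculated as methane above substrate-free controls, divided by 12.25 moles per mole of hexadecane. If I lose access to monitoring, I'll take controls near days 135, 150 and 173, take labelled bottles near days 158, 210 and 255, and pair them by conversion at harvest.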